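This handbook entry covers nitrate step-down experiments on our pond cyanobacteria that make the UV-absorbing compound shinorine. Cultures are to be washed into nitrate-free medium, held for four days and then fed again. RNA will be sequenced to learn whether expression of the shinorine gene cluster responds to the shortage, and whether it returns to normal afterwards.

1. Plan to quantify every cluster gene, unless a marker is validated for your strain and treatment. During nitrogen deprivation, microcystin genes in one Microcystis strain give falling, rising and flat counts as product per cell drops. Agreement among shinorine genes therefore cannot be presumed.
2. Grow three deprived and three fed cultures, so that treatment effects can be separated from flask variation.
3. At the same hour each day, sample RNA, shinorine per cell and a stress indicator such as phycocyanin. Matched timing keeps daily rhythms from passing as responses.
4. Keep sampling after nitrate is restored, because a gene can still read low when the product has rebounded.
5. Order strand-specific libraries, which keep antisense reads out of mRNA counts.
6. Budget for many samples. Reduced panels and schedules have not been compared with this one, so we use it in full.
7. Show each gene next to shinorine. Any lone gene could miss the response or reverse its direction, so restrict each single-gene statement, above all "no change", to the gene named.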